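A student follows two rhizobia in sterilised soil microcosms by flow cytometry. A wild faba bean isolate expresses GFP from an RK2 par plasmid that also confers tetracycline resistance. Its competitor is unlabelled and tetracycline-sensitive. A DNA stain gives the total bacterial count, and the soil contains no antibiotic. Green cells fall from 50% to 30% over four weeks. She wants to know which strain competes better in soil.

The usual analysis assigns every nongreen cell to the competitor, which wrongly includes any wild cells that have lost the plasmid.

**Question 1. Could equally competitive strains give these readings?**

Yes. Some wild rhizobia readily shed plasmids despite RK2 par genes. If a fraction r retains the plasmid, an equal mixture appears as r/2 green and 1−r/2 nongreen, giving an index of r/(2−r). Retention of 0.6 would give exactly 30% green and an index of about 0.43. A real disadvantage could give the same reading, and more replicates would not separate the two explanations.

**Question 2. Which controls does she need?**

She should grow the marked isolate alone for about 20 generations without antibiotic, plate nonselectively and patch at least 100 colonies onto tetracycline. More importantly, she should put it alone into the same soil for four weeks and measure retention in the same way, since broth may not predict soil. Running that control through the cytometer also checks that the green fraction agrees with the resistant fraction. Normal growth, or stability in a laboratory strain, cannot replace these controls. Most isolates appear to keep such plasmids, and if hers shows nearly complete retention in soil, no correction for loss is needed.

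**Question 3. How does she get the index if loss occurs?**

She should plate the mixture without selection and identify marker-free colonies by strain-specific PCR or genomic fingerprinting. Neither fluorescence nor patching can separate them from the competitor. The isolate's share is then its marked plus its marker-free colonies, divided by the total.

Failing that, she can approximate its count as green cells divided by r from the soil control, and only then subtract from the total. With corrected final and initial shares p and p₀, the index is [p/(1−p)]/[p₀/(1−p₀)]. Values below 1 favour the competitor. If loss is severe, she should repeat with chromosomal GFP validated against the parent.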